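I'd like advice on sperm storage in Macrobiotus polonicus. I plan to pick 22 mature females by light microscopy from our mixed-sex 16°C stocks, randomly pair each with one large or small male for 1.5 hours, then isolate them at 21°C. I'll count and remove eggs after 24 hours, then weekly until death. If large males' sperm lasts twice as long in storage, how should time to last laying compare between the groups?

Mature females taken from mixed-sex stocks have probably mated already. Since they store sperm, many will enter your experiment carrying a supply from unknown males, and a 1.5-hour pairing gives no assurance that it will be replaced, or even that the assigned male will mate.

Randomization spreads that earlier sperm across both groups, but it can still sustain laying in a small male's partner after his own sperm has expired. I would therefore expect the groups to look more alike than the true twofold difference. Large males' partners might lay somewhat longer, but with about 11 females per group and weekly checks, you could easily see no difference. That outcome would not show that the sperm lasts equally long.

Isolate females as eggs or juveniles, rear them to maturity alone, and confirm mating during each pairing. Keep some unpaired to establish whether they lay without sperm, and record hatching. Time to the last fertile egg will then reflect the assigned male's sperm, provided females stay reproductive long enough to outlast it.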